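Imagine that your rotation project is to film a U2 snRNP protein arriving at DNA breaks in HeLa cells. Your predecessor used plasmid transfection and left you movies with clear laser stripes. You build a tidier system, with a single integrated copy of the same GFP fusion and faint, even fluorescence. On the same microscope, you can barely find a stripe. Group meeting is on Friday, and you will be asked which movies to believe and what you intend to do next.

Both sets of movies may be accurate. Before you discard your clone, ask what the protein was doing when the laser fired. Most of it was probably working in spliceosomes, and only the unoccupied remainder could move within minutes. Until sites fill up, enrichment is roughly the number of sites times their affinity times the fraction of protein that is free. Your predecessor's transfections may have supplied a surplus that your cells lack.

So begin with expression. Find out how bright those earlier cells were, then compare your clone with cells expressing two to four times as much, noting each nucleus's brightness before damage.

Next, try freeing the protein your clone already has. One dish gets vehicle, another gets 50 micromolar DRB to inhibit transcription, and a third gets 100 nanomolar spliceostatin A to inhibit splicing. Wait about an hour, because a whole day can deplete RAD51 and other repair proteins. You might expect less nascent RNA to mean less recruitment. Yet if supply is the limit, DRB will make a stripe appear.

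Start filming immediately after damage. Subtract background, divide the track's intensity by its starting value, and divide that by the same ratio for the whole nucleus. Above one is recruitment, and below one is exclusion. Undamaged regions tell you how much is noise, and GFP alone should show no accumulation.

Suppose extra expression and both drugs each give you a stripe. You now have a plausible explanation, but it rests on SNRPA1 in U2OS cells, so test it in yours. Bleach a patch in undamaged nuclei and look for faster recovery after treatment. Faster movement with weaker recruitment, at comparable damage, would instead favour sites that depend on transcription.

Finally, examine each subunit individually, since the same drugs drive SF3A3 further out of tracks. And on Friday, say that whether the endogenous protein normally accumulates remains open.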